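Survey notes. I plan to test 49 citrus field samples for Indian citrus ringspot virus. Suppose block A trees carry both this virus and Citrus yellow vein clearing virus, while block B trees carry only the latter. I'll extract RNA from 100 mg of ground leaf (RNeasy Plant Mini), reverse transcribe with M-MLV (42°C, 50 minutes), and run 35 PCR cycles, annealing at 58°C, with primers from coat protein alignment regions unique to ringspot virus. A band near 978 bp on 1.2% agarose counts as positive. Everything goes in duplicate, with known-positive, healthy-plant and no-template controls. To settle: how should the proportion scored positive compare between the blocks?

PCR gives a product only when both primers bind and their 3′ ends pair well enough to extend. The two viruses are close relatives with similarly sized coat protein genes, so band size alone would not separate them. Could yellow vein clearing virus make block B look positive? That would need both primers to work on it, which is unlikely at 58°C with sites chosen to be unique to ringspot virus.

Provided the controls behave, all or nearly all block A samples should give the 978 bp band in both duplicates, allowing for an occasional low-titre leaf. Block B should give none, so the proportion positive will be far higher in A.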